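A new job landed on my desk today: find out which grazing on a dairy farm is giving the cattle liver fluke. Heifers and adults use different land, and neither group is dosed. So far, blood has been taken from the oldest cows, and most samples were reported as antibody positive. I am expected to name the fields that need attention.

A quick report would condemn the adult pasture, possibly wrongly. A few flukes surviving from heifer grazing can apparently keep many untreated cows seropositive for years.

I need actual ELISA values from second-season heifers, first-lactation cows and the oldest cows, plus faecal tests on the cows. Levels that fall with age, with hardly any eggs, suggest persistence. Sustained high levels, strong coproantigen and several egg shedders suggest reinfection. No validated cutoff separates these, so before naming fields I'll identify cows negative at turnout and retest them at housing, excluding other exposures, including dry-period grazing.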